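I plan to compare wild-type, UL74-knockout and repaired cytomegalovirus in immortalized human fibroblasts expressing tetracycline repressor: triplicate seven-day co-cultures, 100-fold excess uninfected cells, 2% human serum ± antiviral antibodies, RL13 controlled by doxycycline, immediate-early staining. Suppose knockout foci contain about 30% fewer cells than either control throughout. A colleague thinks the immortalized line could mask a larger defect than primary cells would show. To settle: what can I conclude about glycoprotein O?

The repaired virus matches wild type, which ties the smaller foci to the UL74 lesion and argues against a stray mutation. The remaining question is whether the system understates the defect.

Immortalization could do so if it opened a route of spread that bypasses glycoprotein O (gO). To overturn the reading, that route would have to turn a severe defect into one of only 30%. Immortalized fibroblasts, particularly telomerase-derived lines, generally remain permissive and retain PDGFRα, the receptor for the gH/gL/gO trimer. All three viruses also meet the same cells, so a general change in permissiveness largely cancels. The percentage might shift in primary cells, but nothing here suggests a hidden requirement for gO. Primary cells lacking the repressor would also express RL13 constitutively, so they would need comparing with the doxycycline-induced condition.

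A second possibility is that the assay already suppresses the route that most needs gO. Cell-free infectivity depends heavily on the trimer, while RL13 and neutralizing antibodies both restrict cell-free spread. However, the deficit remains about 30% with RL13 repressed and antibodies absent, so neither is concealing a much larger effect. A virus with an intact pentamer can spread between adjacent cells without gO, which is the likeliest explanation for the surviving foci. Pentamer status should therefore be stated, especially if the construct also places the UL128 locus under repressor control.

The supported conclusion is that gO contributes modestly to focal spread in these fibroblasts but is not required for it, with no evident dependence on RL13 or the antibodies tested. Masking by the immortalized line is unlikely, and primary cells are not needed to make that claim. The 30% figure describes cumulative focus size over seven days in this viral background. It does not imply that gO is dispensable for cell-free infectivity or for spread in other cell types.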